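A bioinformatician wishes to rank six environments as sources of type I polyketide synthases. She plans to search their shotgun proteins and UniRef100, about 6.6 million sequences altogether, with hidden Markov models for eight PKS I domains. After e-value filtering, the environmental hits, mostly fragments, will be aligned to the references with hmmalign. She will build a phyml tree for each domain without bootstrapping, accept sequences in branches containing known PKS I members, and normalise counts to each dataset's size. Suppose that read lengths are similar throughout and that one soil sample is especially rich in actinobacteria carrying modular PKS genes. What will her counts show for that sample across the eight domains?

A modular type I PKS repeats its domains along very long proteins, and actinobacteria often carry several such clusters. Shotgun fragments sample those domains roughly in proportion to their abundance and length, so an enriched community yields many hits. Similar read lengths give the samples comparable chances of detection, and normalisation removes the advantage of a larger dataset.

The models will also find relatives, including fatty acid synthesis enzymes and other dehydrogenases, which the trees are there to remove. One might worry that short fragments in trees without bootstrapping will be misplaced. Some will be, but bootstrapping would only measure that uncertainty, and her question needs just a broad assignment to PKS I. Actinobacterial modular sequences are well represented among the references, so most informative fragments will have close relatives to join. To erase a strong enrichment, errors would have to fall heavily and selectively on this sample, and there is no reason to expect that.

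The domains will not contribute equally. Nearly every extension module has a ketosynthase, an acyltransferase and an acyl carrier protein. The first two are long and conserved, so they should give the largest counts, whereas the short, variable carrier domain will pass the e-value filter less often than its abundance suggests. Ketoreductases occur in most modules and should also be plentiful. Dehydratases are less frequent, enoylreductases rarer still, and methyltransferases uncommon in these systems. A thioesterase usually appears only once per assembly line. The totals therefore measure domain density, with each pathway contributing many times.

Her counts should put that soil at or near the top of the six environments, with a clear excess of ketosynthase, acyltransferase and ketoreductase domains and smaller, noisier counts for the rare ones. That ranking would reflect real richness in PKS I sequence.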